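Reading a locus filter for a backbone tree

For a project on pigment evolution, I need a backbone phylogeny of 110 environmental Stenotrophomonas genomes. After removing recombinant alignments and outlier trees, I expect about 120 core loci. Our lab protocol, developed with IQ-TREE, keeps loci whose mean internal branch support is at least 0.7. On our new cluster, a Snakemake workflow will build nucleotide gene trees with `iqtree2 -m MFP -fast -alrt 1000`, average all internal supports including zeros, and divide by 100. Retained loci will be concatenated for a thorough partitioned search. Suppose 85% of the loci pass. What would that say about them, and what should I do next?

Eighty-five percent of 120 is about 102 loci, and what that means depends first on the number being averaged. With `-alrt 1000` alone, IQ-TREE writes one SH-aLRT value per internal branch, on a scale of 0 to 100. Dividing by 100 is right, and there are no paired labels for a parser to confuse. The protocol was also developed with IQ-TREE, and nothing stated suggests that the statistic has changed along with the cluster.

Could nearly identical genomes inflate the pass rate? They produce very short, arbitrarily resolved branches, but those get SH-aLRT support at or near zero. Since I keep zeros in the average, uninformative loci are penalised as intended. Exact duplicates can reduce the number of branches scored, but the mean still describes resolution among distinct sequences.

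The fast search may stop at a somewhat poorer topology, and SH-aLRT only compares each branch with its local rearrangements. That could shift a few borderline loci across 0.7. It is unlikely to make a signal-free alignment look well resolved across a hundred or so branches, and the final search estimates the topology afresh.

A high pass rate is also biologically reasonable. Environmental Stenotrophomonas are diverse, nucleotide alignments retain synonymous variation, and these loci have already survived two screens. A gene can strongly support a history different from the species tree, but the recombination and outlier filters address that. I would therefore read 0.7 as a measure of resolving power, without treating it as a probability that the tree is correct.

I am fairly confident that an 85% pass rate means about 102 loci carry enough phylogenetic signal to be useful for the backbone. I will keep the filter as written, concatenate those loci and run the planned thorough partitioned search.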